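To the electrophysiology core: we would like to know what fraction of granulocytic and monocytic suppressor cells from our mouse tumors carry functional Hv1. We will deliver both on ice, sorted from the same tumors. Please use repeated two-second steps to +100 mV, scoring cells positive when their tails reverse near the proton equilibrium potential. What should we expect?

You propose one detection rule for populations whose signals differ in strength. That can turn a difference in size into an apparent difference in frequency. It happens when mammary progenitors are counted by visible organoids: those making small clones are missed, although replating their seemingly empty wells reveals them.

Your easily missed cells are the monocytic ones, with about a third of the granulocytic current density. Leak pulls their apparent reversal toward zero, so expect a misleadingly low positive fraction. Even granulocytic cells can fall 20 mV short.

Monocytic currents, often below 100 pA, are too small to identify by tails, and the long steps appear poorly tolerated. We suggest ramping both populations from −60 to +150 mV over two seconds, correcting each sweep with its own leak fit from −60 to −30 mV, and reading near +145 mV. We would call a cell positive if acidifying the bath reversibly reduces its current and raises its threshold, and 200 µM ClGBI, added last, removes roughly three quarters. We will report positive fraction and current density separately.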